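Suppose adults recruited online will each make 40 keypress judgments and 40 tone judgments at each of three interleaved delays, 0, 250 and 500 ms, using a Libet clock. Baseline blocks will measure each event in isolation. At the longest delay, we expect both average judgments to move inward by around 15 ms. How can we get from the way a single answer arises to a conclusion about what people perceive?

Put the keypress at zero and the tone at d. Assume normal internal signals that retain each person's baseline biases and variances, so A ~ Normal(bA, vA) and O ~ Normal(d + bO, vO). Reporting these directly gives the null densities fA and fO.

Now assume the wrong signal is reported with probability p. Keypress answers follow (1 − p)fA + p·fO, and tone answers follow the reverse. Each mean moves inward by p(d + bO − bA), or approximately pd. Thus p = 0.03 yields the expected 15 ms with perception unchanged.

For perceptual binding, assume instead that the observer weighs whether the signals belong together, with prior c. If they do, D = O − A follows Normal(0, V), where V = vA + vO + s². Call its density at D the likelihood L. Otherwise, assume a flat likelihood 1/T. Taking s = 10 ms and T = 250 ms as further assumptions, Bayes' rule gives q = cL/[cL + (1 − c)/T].

Assume the observer combines the signals with probability q and otherwise leaves them alone. Combining moves each in proportion to its variance, giving A + D·vA/V and O − D·vO/V. Simulating 100,000 pairs supplies the predicted distributions.

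Both processes move means inward, so the evidence lies in distribution shape. Rare swaps leave the main peak in place and add a cluster at the other event, which trimming would erase. Outliers on both sides need a lapse term.

Log-likelihoods also add across people, so the roughly one-fifth best described by swaps can decide a pooled comparison. Therefore, estimate p and c individually by maximum likelihood, compare all three models by AIC, and simulate recovery for this design, including 2–4% swaps. Omitting other causal-inference variants may enlarge the swap group.

Since its members may also bind, retain all trials and report the findings with and without those people.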